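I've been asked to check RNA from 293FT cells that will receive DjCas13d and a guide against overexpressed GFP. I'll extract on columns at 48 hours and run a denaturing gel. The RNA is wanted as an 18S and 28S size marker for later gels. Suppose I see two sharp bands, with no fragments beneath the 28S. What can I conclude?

I'd be passing a sample because one visible response is absent. That misleads when the response needs something beyond the property of interest, as when sticky bacteria fail a settling test because they must also meet and form sinking clumps. With Cas13d, fragments require collateral cutting to strike rRNA, and DjCas13d can upset hundreds of genes without producing them.

But the property wanted here is the state of the rRNA itself. A marker needs two bands of the right length, and the gel shows those directly, with no further step to fail. I can conclude that the rRNA is intact enough for the job, and I'll aliquot and freeze it as usual.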